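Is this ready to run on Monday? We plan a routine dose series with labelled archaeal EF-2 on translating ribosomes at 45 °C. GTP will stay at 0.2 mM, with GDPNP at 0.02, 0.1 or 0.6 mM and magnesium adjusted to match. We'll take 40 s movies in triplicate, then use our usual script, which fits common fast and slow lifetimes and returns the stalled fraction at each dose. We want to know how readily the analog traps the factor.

Not quite, because the script lets the dose alter the number of trapped molecules but never the length of their captivity. That is unsafe whenever a trapping ligand might be replaced on the spot by a usable one. Higher doses then make it likelier that the replacement is another trap, so each episode stretches.

If GDPNP and GTP take turns in EF-2 like this, your common slow lifetime will be too long for the low dose and too short for the high one. The fit will distort the fractions to compensate, and these are the very numbers you want. Short movies will also cut off the evidence.

I can't say that the archaeal factor does this. Bacterial EF-G, however, stalls several times longer as well as more often over the same ratios, probably because its way off the ribosome is to exchange GDPNP for GTP first.

Remake the series at a constant total, say 0.8 mM, with GDPNP:GTP at 1:9, 1:2 and 3:1, and include GTP alone. Extend the movies to several minutes, measure bleaching so that you can correct for it, and censor unfinished events. Let the script fit a separate slow lifetime and fraction at every dose. If the lifetimes agree, your usual analysis is justified. If they climb, report both quantities against ratio.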